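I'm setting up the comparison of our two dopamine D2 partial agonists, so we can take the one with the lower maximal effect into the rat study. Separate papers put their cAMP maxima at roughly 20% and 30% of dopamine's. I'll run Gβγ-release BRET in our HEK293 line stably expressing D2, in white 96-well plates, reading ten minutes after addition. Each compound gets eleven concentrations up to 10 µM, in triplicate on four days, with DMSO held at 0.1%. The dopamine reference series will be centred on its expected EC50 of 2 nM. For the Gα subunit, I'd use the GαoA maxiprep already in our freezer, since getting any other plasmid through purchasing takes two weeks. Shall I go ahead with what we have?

We need to resolve a small difference in maximal effect, and since the 20% and 30% come from separate papers, we don't really know the order yet. Four days of triplicates is reasonable replication, and constant 0.1% DMSO removes the solvent concern. A top concentration of 10 µM should saturate typical D2 ligands, and at that concentration ten minutes is usually enough to reach the plateau.

What sets that plateau, though? Our BRET signal follows free Gβγ, and it stops rising when the available G protein or sensor is used up, even if the receptor could do more. Two compounds can therefore share a maximum because they have equal efficacy or because both reach the assay's ceiling.

The expected dopamine EC50 helps us judge that. Dopamine's affinity for D2 in intact cells is typically hundreds of nanomolar to micromolar, so a half-maximal response at 2 nM suggests that occupying around one percent of receptors, or fewer, is enough. That points to a large receptor reserve, which fits with stable expression and with how efficiently D2 couples to GαoA. Our partial agonists will occupy nearly every receptor at the top of their curves, so both risk looking almost full, with the gap squeezed into the noise, though not every lab sees such compression with GαoA. Normalising to dopamine or adding replicates would not restore a gap lost that way.

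We might take comfort from the low cAMP maxima, since cAMP is also amplified, but those came from other cells with their own reserve. The 2 nM is our only clue about this system. Gαi1 generally couples less efficiently to D2 and should leave more room between partial and full responses, and two weeks is cheap beside a rat study on the wrong compound.

So we shouldn't commit the four days to GαoA. We'll order Gαi1 today and plan the comparison around it. I'm fairly confident that is the safer choice, though the compression is an inferred risk. When it arrives, we'll run one plate with saturating dopamine and both compounds, to confirm a usable signal and plateaus well below dopamine's before starting the full series.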